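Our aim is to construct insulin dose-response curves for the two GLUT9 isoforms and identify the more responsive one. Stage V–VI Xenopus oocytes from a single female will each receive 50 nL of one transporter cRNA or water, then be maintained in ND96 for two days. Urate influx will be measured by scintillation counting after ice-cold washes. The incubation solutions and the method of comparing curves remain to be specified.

Comments: These curves will describe the transporter and the host's signalling system together. Where an assay borrows part of a living cell, the medium can compress the whole response range. If it also affects the proteins' resting activities differently, it can decide which one appears to win.

With the native insulin receptor driving uptake, staying in ND96 would give shallow curves favouring GLUT9b. Leaving out its 2 mM K⁺ uncovers a severalfold GLUT9a response, probably by enhancing signalling, and turns the fold ranking around. However, GLUT9b then starts between two and three times higher, so normalised curves alone would conceal broadly similar gains in transport. Complete the protocol as follows.

1. After expression, wash the oocytes into K⁺-free ND96, keeping it isotonic with an extra 2 mM NaCl.
2. Apply vehicle or insulin for 30 minutes. Cover 50 nM to 1 μM, extending downward if the lowest dose is already near the plateau.
3. Keep K⁺ out during 60 minutes of uptake at 25°C, and check that the highest dose still gives linear accumulation.
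4. Repeat the series in standard ND96 on the same day, with its own vehicle and water-injected groups.
5. Subtract background and plot each curve twice, as fold stimulation and as added uptake, labelling every plot with its medium.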